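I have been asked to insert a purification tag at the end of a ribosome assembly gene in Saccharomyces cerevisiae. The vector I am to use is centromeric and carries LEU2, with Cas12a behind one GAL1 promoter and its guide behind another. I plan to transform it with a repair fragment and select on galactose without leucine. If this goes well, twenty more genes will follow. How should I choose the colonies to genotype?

The repeated promoter bothers me. In centromeric SpCas9 plasmids built this way, the two GAL1 copies recombine and delete the nuclease cassette while the marker survives. Those cells make large colonies, of which only about one in twenty is edited. With a good guide, up to nine in ten small colonies carry the insertion.

My nuclease is Cas12a, but my bet is that it will behave alike, and favouring small colonies costs me almost nothing. I will patch those, run PCR across the target site and sequence the positives.

Twenty more genes is a lot to stake on a bet, so the first transformation will double as a check. From one uncrowded plate I will genotype 8 to 12 small colonies and as many large ones, then test several of each by PCR for the Cas12a cassette. If the large ones lack both cassette and tag while the small ones are tagged, I will pick only small colonies for the rest of the series.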